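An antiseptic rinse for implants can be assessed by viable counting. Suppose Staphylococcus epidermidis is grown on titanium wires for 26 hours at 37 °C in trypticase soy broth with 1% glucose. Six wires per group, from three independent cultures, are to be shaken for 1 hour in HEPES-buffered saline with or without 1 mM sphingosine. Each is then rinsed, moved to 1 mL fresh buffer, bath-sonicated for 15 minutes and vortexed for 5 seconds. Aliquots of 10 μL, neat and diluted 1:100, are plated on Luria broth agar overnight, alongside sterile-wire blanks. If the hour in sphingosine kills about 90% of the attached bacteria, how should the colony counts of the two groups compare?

Your counts will track survival as long as live cells are recovered about equally well from both sets of wires. Sonication could upset that by finishing off cells injured by sphingosine. However, staphylococci have thick walls and tolerate bath sonication well, provided the bath doesn't heat up, and any loss common to both groups cancels. To make a 50% kill look like 90%, the bath would have to selectively kill four fifths of the treated survivors, which is unlikely with such mild treatment.

Carried-over sphingosine could also keep killing after the hour. Yet even 10 μL transferred without rinsing would give only 10 μM in the fresh buffer, and your rinse should put the free concentration well below that. Some will remain bound to the biofilm, but it is unlikely to add much in 15 minutes when an hour at 1 mM left a tenth alive.

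The remaining question is whether your plates will be countable. Each colony represents 100 CFU per wire when plated neat and 10,000 at 1:100. For illustration, a million CFU per control wire would give about 100 control colonies and 10 treated colonies at 1:100, with both neat platings crowded. A much heavier biofilm would simply need another dilution.

You should expect the sphingosine wires to give about one tenth as many colonies as the controls at the same dilution, a reduction of roughly one log in CFU per wire. Treated wires will still yield plenty of growth, and the sterile blanks should yield none.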